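A marker is only known to be specific among the things it was tested against. Take sequence typing of Staphylococcus aureus, which reads seven conserved genes. Purchased mice can already carry bacteria of the same type as the strain you give them, so residents are counted as newcomers, and failed colonisation looks successful.

Or take CD115, a surface protein used to recognise macrophages. In the resting mouse abdominal cavity, apparent dendritic cells carry it too, and they swell the macrophage tally. Both labels admit a population that nobody meant to include.

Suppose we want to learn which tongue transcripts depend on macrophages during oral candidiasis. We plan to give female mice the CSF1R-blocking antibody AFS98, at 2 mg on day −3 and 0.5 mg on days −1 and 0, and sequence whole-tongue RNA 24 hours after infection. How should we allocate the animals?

Our groups are defined by one receptor, trusted from other organs. Like the sequence type or CD115, it may catch outsiders, whose contribution we would assign to macrophages. And since we are removing cells, no later reclassification can separate their effects.

For unknown reasons, this regimen largely eliminates the tongue's Langerin⁺ dendritic cells, while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay near control numbers. The evidence is limited, but more sequencing replicates would only sharpen a mislabelled gene list.

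So reserve mice for cytometry in four groups: antibody and isotype, each infected and uninfected. Take bead-based counts of CD11c⁺MHCII⁺ cells, split by Langerin and CD11b. Don't borrow CD64 as your macrophage marker, because these dendritic cells are rich in it. Then report the transcripts as sensitive to CSF1R blockade, alongside counts showing which cells disappeared.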